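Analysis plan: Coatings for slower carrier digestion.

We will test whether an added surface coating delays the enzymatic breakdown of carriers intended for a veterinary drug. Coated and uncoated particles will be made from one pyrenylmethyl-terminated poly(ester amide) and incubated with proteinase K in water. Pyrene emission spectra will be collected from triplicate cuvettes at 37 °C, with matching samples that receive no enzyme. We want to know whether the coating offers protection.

The primary outcome will be time to maximum R = I(387 nm)/I(376 nm), with a later peak indicating protection. We will subtract each formulation's intact baseline and sample frequently until R stabilizes.

We expect an increase from a water-like 0.61 to roughly 0.67–0.69, so testing for a decrease would miss degradation. Endpoint comparisons could also mislead, because R can peak before breakdown is complete and then partly retreat, making fast and slow samples look alike. Since the coating's effect on this response is unknown, base-hydrolysed controls will first establish its direction.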